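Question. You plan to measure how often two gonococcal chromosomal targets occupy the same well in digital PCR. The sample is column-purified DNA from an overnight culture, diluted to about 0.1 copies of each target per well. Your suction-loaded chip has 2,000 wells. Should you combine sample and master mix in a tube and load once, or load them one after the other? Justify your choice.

Model answer. Whenever a result depends on two markers travelling together, we should ask whether anything can separate them before they are enclosed. With whole gonococci something can: PCR reagents lyse the cells, their DNA disperses, and cells are lost from the count. Such samples are therefore loaded first in culture medium, followed by mix and then oil.

That error requires a cell envelope to be holding the targets together, and purification has already removed it. Any linked targets here lie on one DNA molecule, which master mix does not cut. Separate additions would protect nothing.

Choose the tube. Combine the DNA with primers, probes and master mix at 1x, load once, seal with oil and cycle. Then correct the double positives for chance coincidence as usual.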